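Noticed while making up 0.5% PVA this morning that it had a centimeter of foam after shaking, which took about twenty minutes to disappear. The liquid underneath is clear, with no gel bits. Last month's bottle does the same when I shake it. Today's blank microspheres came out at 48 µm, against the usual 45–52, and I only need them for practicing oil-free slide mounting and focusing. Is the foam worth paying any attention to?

No, the foam is normal. PVA is surface active, which is why it stabilizes your emulsion, and it holds air bubbles for the same reason. A centimeter that clears in twenty minutes is unremarkable. The liquid is clear, last month's bottle behaves the same way and 48 µm is in the middle of your usual range, so go ahead and use both the solution and the spheres. If the wait is annoying, swirl or stir the bottle next time, or pipette from beneath the foam.

For mounting practice, put 10 to 20 µL of a dilute suspension in water on the slide. Spheres this size can be squashed or pushed around by a coverslip, so support it on two strips of double-sided tape, which usually leave enough clearance. Lower it from one edge to avoid trapping air, and give the particles a minute to settle. If they clump, a little of your PVA solution will help spread them.

Find them with the 10× objective, using the edge of the tape to get near the right plane, then move to 20× or a dry 40×. Close the condenser diaphragm partway for contrast, and focus until the outline is sharpest, which puts you at the equator, where the diameter should be measured. The top and the edge won't be sharp together at higher power, because the sphere is much thicker than the depth of field.

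Any stray bubbles will have a thick black rim with a bright center and will rise to the coverslip, while solid spheres settle on the slide. If the spheres start drifting, the mount is probably drying at the edges, so add a little water at the open side.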